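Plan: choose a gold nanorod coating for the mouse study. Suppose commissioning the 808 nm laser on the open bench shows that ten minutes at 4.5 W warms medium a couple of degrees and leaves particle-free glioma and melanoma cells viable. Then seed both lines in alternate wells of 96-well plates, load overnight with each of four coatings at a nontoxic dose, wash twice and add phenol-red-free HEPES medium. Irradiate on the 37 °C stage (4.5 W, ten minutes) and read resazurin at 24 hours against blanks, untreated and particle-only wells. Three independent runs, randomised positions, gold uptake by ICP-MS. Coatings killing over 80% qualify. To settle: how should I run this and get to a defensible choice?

What a cell responds to here is the temperature it reaches and how long it stays there. During commissioning on the open bench, it presumably starts near 22 °C. On the stage it starts at 37 °C, and injury begins at roughly 43 °C, so its margin shrinks from about twenty degrees to six.

If the only heating is the couple of degrees seen in medium, we reach about 39 °C, which a glioma cell should tolerate. A melanoma cell, however, may contain melanin, which absorbs at 808 nm. A pigmented monolayer could warm considerably more than plain medium, survive from a cool start, and die from a warm one. We don't know this line's pigmentation, so that is a possibility, but neither untreated nor particle-only wells would expose it. We would credit the killing to the coating.

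Other worries are better covered. HEPES steadies pH while cells wait outside the incubator, washing removes most free rods, and particle-only wells reveal dark toxicity or interference with resazurin. Reading at 24 hours allows delayed death to develop. Alternating wells may not prevent heat spreading, but particle-free wells within the same layout would show whether that contributes to killing.

Now consider a cell loaded with rods. If the beam fills its well, 4.5 W is roughly 14 W/cm², far above what we would normally apply to mouse skin. Even modest uptake could be lethal, so all four coatings might pass 80%. ICP-MS would distinguish uptake, but not how well the internalised rods still heat.

I would run it with two additions. Include particle-free, irradiated wells of both lines on every plate on the 37 °C stage, and add a descending power series. Choose the coating that exceeds 80% killing at the lowest power that spares those controls. I am confident the control is needed, though unsure whether the laser alone will prove harmful.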